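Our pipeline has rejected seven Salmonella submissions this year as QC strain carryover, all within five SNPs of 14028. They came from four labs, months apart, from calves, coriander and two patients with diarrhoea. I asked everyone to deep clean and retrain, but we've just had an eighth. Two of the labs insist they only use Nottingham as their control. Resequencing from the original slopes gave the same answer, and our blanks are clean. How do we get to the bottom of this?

I think these may well be real positives, and your rejection rule is the likeliest problem. Descendants of 14028 circulate in patients, livestock, produce and rivers, often with core genomes identical to laboratory stocks, so no SNP cutoff can identify carryover. Four labs, months apart, with two using a different serovar as their control, is also a poor fit for bench carryover.

Change the automatic rejection to a flag for review, and release all eight provisionally, as a lineage found in both laboratory stocks and real infections, source unresolved. Tell the submitters, the patients' clinicians and the public health, veterinary and food authorities now, since you could be discarding real cases and a food source. Further cleaning can wait for evidence.

Your resequencing and blanks largely clear the sequencing stage, but cannot exclude contamination before the slopes were made. The quickest way to settle that is to have an independent lab, using different media, culture retained original material or, preferably, fresh samples from the patients and calves. Recovering the same strain is strong evidence, whereas a late negative says little.

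Meanwhile, build a tree of the eight, each lab's 14028 stock if held, and the nearest public genomes from NCBI Pathogen Detection or EnteroBase. Use 14028 as the reference and check that most of the genome is called. Compare whole assemblies too. Engineered transposons or markers indicate laboratory origin and newly acquired natural plasmids or prophages favour outside circulation, though most isolates have neither. There are three explanations to separate:

- Real infection or food contamination would be supported by related field isolates from labs that don't use 14028. Follow up food, feed, farm and patient exposures, including laboratory contact, which can also cause infection.
- A shared contaminated supply would show up as a common supplier or lot of media, swabs or slopes. Culture unopened units and replace anything implicated.
- Local carryover would be supported by overlapping handling dates, and is unlikely where the strain is absent. Ask the Nottingham labs about 14028 in proficiency panels, media testing and old freezer stocks.

The tree alone won't establish origin or make these one outbreak, since identical genomes occur in unrelated settings. Keep unresolved results in surveillance with a caveat, and reject individual ones only where you have independent evidence of contamination. Search earlier years' rejections too, as there may be more cases.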